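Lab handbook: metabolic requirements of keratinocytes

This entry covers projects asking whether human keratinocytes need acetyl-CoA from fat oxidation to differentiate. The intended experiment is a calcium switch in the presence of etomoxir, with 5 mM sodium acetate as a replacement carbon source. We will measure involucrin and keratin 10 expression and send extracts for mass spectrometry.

Test acetate by itself before booking the spectrometer. At 5 mM it depresses mouse airway differentiation markers even with pH corrected. My own hunch is that it feeds back on fat oxidation.

1. Run acetate, etomoxir, both, and vehicle matched for sodium and pH in at least three independent cultures, keeping a day 0 sample. Experience differs among labs, so we need to see how our keratinocytes respond.
2. If acetate lowers the markers, try repeating the rescue with less, since suppression could cover up a benefit. You are not guaranteed a usable dose.
3. Once a dose proves harmless, measure acetyl-CoA under etomoxir. A supplement that fails to replenish it cannot test a shortage.
4. Inhibit SLC25A1 and ATP citrate lyase individually, omitting etomoxir. This asks whether restricting cytosolic acetyl-CoA, which can impair airway ciliation, copies the defect.
5. If nothing changes, verify reduced histone acetylation and try knockdown or BMS-303141, as the first drugs might have depleted nothing.

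Log any failed keratinocyte rescue as inconclusive unless its dose passes steps 1 and 3.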